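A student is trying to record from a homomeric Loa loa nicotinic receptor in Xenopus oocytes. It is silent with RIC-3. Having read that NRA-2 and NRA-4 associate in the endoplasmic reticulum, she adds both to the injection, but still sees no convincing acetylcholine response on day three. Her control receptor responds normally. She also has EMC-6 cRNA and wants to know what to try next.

**1. Can she cross NRA-2 and NRA-4 off her list?**

No. Either might rescue the receptor even though the pair fails. Partnership in the worm does not guarantee cooperation when overexpressed in an oocyte. Disturbed assembly and competition for translation are both possible explanations.

**2. What should she inject and measure?**

She should run her control, receptor plus RIC-3, and three groups that each supplement this baseline with just one protein: NRA-2, NRA-4 or EMC-6. The starting dose is 12.5 ng per cRNA in 50 nL. She should test 12 to 15 oocytes per group with 100 µM acetylcholine, side by side, through at least day three, looking for tens of nanoamperes.

**3. If two helpers each work, should she use both?**

She should do so only if together they beat the better one alone. Combinations sometimes help, and the evidence is too narrow to predict when. She should confirm her best group in a new batch, then compare it with the pair, using unrelated cRNA to make total RNA equal.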